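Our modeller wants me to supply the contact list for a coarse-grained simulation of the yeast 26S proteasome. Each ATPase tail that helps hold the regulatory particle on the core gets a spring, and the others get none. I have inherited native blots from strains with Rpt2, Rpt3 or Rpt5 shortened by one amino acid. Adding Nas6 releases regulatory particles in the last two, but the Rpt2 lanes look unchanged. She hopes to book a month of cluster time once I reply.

Leaving out a spring amounts to claiming that a tail contributes nothing. Can these blots support that? They justify springs for Rpt3 and Rpt5. The Rpt2 strain, however, still carries two of its three HbYX residues, and that tail's contribution shows up when the complete motif is gone. Copying the lanes into a contact list would build our choice of allele into every simulation.

So I need a strain missing the last three residues of Rpt2. It will be viable and give sufficient 26S for blotting. I'll lyse it alongside wild type and the Rpt3 strain with 1 mM ATP and 5 mM magnesium chloride, and compare 0, 0.1 and 1 µM Nas6, going higher if necessary. The signature to look for is less doubly capped proteasome together with more free regulatory particle than in the same extract without Nas6.

Meanwhile, I'll tell her to keep a provisional Rpt2 spring. I expect a smaller response from this tail, but that ranking comes from qualitative gels and supplies no binding constant. She should try a range of stiffnesses and see whether her conclusions change.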